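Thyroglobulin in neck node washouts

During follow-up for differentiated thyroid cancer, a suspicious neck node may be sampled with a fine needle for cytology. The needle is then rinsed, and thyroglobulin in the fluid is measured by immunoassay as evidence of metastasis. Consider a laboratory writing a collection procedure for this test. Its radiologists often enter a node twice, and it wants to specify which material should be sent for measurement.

It is tempting to specify the first pass and discard any later, redder washout. Appearance alone is a poor basis for that rule. In healthy level Va nodes sampled without suction and assayed by Olink, the initial flush of the second pass carries more soluble protein signal and varies less between donors, and the signal is more than ordinary blood carryover can explain. This advantage has not been demonstrated for cancerous nodes or thyroglobulin immunoassays, so the laboratory should make a small local comparison.

1. Enroll three or four patients with appropriate approval and consent. Keep their diagnostic testing on the validated procedure, and confirm that the assay accepts PBS.

2. Make two ultrasound-guided passes into the same node, each with a fresh 23G needle. Use the same technique for both, so that suction does not confound the comparison.

3. Flush each needle four times with 1 mL of ice-cold PBS, collecting every flush separately. Record the color and retain red tubes.

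4. Fill an identical needle completely with the patient's finger-prick blood and treat it in the same manner. Thyroglobulin can circulate, and this control shows what a needleful of blood contributes after the same dilution.

5. Centrifuge at 400 g for 5 minutes and freeze each supernatant at −80°C. Cells may be pooled, but combining fluids would dilute the first flush and erase the comparison.

6. Measure thyroglobulin in the first flush of each pass and of the blood needle, in one run. A value at or below the blood control should not be assigned to the node.

7. Compare the three values within each patient. Where the second pass exceeds both the first pass and blood, take it forward for clinical validation. Where the first is at least as good and above blood in all patients, specify the first, and reserve another puncture for occasions when cytology needs the cells.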